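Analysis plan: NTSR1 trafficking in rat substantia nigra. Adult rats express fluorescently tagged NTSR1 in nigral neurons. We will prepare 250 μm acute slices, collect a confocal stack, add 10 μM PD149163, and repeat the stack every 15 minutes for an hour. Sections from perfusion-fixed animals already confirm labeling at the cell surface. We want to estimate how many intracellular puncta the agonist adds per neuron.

The primary outcome is each slice's change from its own starting count, so that count must be protected. Cutting probably releases neurotensin, which can internalize receptors during ordinary recovery. Baseline subtraction cannot restore the surface receptors thereby lost, and the effect would be underestimated.

Slices will therefore recover for 30 minutes at 33 °C, and then wait at room temperature, in 1 μM SR48692, a reversible antagonist. Each will enter drug-free, carbogenated ACSF at 31–34 °C only when its baseline is due. Carryover should not prevent a clear response to 10 μM PD149163.

We will compare changes with those in slices given no agonist and slices kept in antagonist throughout. Both controls should stay level or decline slightly, with stimulated slices diverging by 15–30 minutes. We will not estimate potency or onset rates, which residual antagonist could distort.

Support for this preparation is limited and comes from mice. A pilot will therefore compare starting counts and responses with and without pretreatment. If well-labeled membranes respond slowly, we will extend the washout.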